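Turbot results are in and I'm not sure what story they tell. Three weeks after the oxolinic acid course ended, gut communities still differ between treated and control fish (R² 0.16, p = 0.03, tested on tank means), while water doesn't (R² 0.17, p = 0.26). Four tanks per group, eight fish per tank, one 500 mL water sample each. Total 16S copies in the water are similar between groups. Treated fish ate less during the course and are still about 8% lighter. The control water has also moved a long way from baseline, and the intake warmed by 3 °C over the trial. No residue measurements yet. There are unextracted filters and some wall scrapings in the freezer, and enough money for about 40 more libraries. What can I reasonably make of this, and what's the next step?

Treatment left a small gut difference three weeks on, but that could reflect the drug directly or reduced feeding and growth. The water is inconclusive: its R² is similar (chance averages 0.14 with eight tanks), and one sample from each of four tanks per group gives little power. A water shift may also have come and gone, since water exchange can erase one while the fish stay altered, though that is less certain after a therapeutic course. Warming may explain the control drift, so compare groups within dates.

First, check dispersion and whether gut composition tracks weight within groups, and send any stored tissue, water or scrapings for residue analysis, since oxolinic acid can persist.

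Assuming the filters cover these dates, I'd spend eight libraries on end-of-course water, where a shift is likeliest to show, sixteen on replicate final or intermediate water, eight on wall scrapings and four on blanks and mocks, keeping four for reruns. That tests for a transient water effect and a biofilm reservoir. Separating drug from appetite needs pair-fed controls next trial.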